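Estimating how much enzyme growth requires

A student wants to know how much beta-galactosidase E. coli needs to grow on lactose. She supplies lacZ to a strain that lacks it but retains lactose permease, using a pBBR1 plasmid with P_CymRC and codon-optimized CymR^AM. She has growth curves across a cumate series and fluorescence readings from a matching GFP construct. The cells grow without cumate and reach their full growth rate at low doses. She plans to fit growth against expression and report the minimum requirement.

A minimum can be located only if expression can be brought below it. Here the untreated cells may already make enough enzyme. The S110G and A171V substitutions in CymR^AM increase basal expression on pBBR1 and squeeze induction into a narrow band of doses. Treating zero cumate as zero enzyme would therefore understate the requirement.

The most useful step is to repair the repressor before fitting anything. Return position 110 to serine and position 171 to alanine, while retaining P_CymRC and the codon-optimized cassette. This arrangement tends to leak less than either the evolved or the canonical circuit, although the ranking should be checked on one backbone in the working strain.

Next, repeat the series with solvent alone and a few micromolar to about 200 µM cumate. Express reporter output as (fluorescence − blank fluorescence)/(OD600 − blank OD600). Because GFP can miss meaningful leak, blot for the enzyme and compare uninduced activity with an enzyme-free control. Even undetectable protein can yield product. If residual activity still supports growth, try single-copy integration and retest before estimating the threshold.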